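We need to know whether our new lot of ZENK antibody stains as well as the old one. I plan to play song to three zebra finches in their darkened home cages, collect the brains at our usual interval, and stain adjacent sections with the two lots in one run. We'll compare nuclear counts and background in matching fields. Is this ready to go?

It resembles a risky design, in which a treatment raises a signal by two routes and one gets all the credit. Song can make half or more of these birds hop, even in the dark, and movement induces ZENK around the song nuclei. Anyone mapping hearing would need to select measurably still birds and test enough to allow for that.

But that error requires attributing the signal to a cause, and you are comparing adjacent sections of the same brain. Your birds may well hop, and whatever protein results will be there for both lots to detect. It cannot favour either.

Go ahead with all three birds, however active they are. Stain the pairs together, image matching fields at identical settings, and accept the new lot if counts and background agree.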